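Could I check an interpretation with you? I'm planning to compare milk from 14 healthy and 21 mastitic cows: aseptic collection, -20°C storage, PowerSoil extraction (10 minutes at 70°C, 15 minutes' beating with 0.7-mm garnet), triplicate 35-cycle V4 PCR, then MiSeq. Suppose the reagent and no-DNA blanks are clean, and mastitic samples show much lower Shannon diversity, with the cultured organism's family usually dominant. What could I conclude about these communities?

I start with what the sequencer reports: each taxon's share of amplifiable 16S DNA, from live or dead cells. Shannon diversity falls whenever one share grows very large.

Could extraction create that dominance? Kits differ in how well they break staphylococci and streptococci, but heat plus 15 minutes of beating is reasonably thorough, and both groups get the same treatment. A bias of roughly a few-fold could reorder minor families. It would hardly make the independently cultured organism's family dominant in cow after cow, so I'd expect another bead-beating kit to preserve the contrast.

What else could give the signal? Healthy milk contains few bacteria, so 35 cycles will amplify traces. Clean blanks argue against reagents as the main source, although teat canal and skin DNA can enter even aseptic samples. If the gland had no resident community, I could still see a diverse healthy profile. Likewise, if mastitis removed nothing and simply added a hundredfold excess of one organism, the background would shrink to about 1% of reads.

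I'd conclude that bacterial DNA in mastitic milk is much less evenly distributed and usually dominated by the cultured organism's family, consistent with that organism's overgrowth. That finding is unlikely to be a kit artefact. I'd describe it as relative composition, since it doesn't establish that other bacteria were lost or that healthy glands house a living community. Total 16S qPCR would help if you wanted to address absolute loss.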